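Laboratory stocks are kept because they are convenient, and they may lack functions that nobody thought to inspect. Experiments that need those functions inherit the deficiency.

A repeatedly engineered yeast strain, for instance, may grow poorly whichever enzyme replaces its deleted one, possibly because its chromosomes have been rearranged. Strong and weak replacements reach the same low growth rate and are judged equivalent.

Likewise, an easily manipulated strain of group B Streptococcus lacks a system that destroys foreign DNA and methylates its own. Since that methylation also raises transcription of nanR, the strain gives a misleadingly low picture of its relatives. One deficiency erases differences, and the other misrepresents nature.

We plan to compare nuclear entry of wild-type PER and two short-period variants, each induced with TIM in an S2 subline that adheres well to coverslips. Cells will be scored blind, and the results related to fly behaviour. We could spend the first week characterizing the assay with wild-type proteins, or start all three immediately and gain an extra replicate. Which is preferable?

These cells recommend themselves by sticking to glass, which says nothing about transport. Slow import could cap all three proteins as the yeast caps its enzymes, hiding a faster variant. The subline could also misrepresent neurons as the bacterial strain misrepresents its lineage. Replication would correct neither error.

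Spend the week on characterization. Entry depends on importin α1, which seems limiting in some S2 sublines, although extra importin does not alter period in flies. Unlike the yeast's ill-defined defect, this one can be tested with a single plasmid. Transfect wild-type PER and TIM with constitutive full-length importin α1 or empty vector, and fix at zero, one, two, three, four, six and eight hours after induction. Earlier or fuller entry indicates limiting capacity. In that event, run every variant with and without a fixed supplement, comparing both onset and plateau.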